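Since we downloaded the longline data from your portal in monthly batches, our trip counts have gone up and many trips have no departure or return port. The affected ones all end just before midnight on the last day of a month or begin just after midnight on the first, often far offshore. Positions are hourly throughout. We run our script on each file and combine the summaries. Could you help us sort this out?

Your script is cutting trips at the file boundaries, so a voyage spanning two months is counted twice, with a port missing from each half.

Combine the raw positions first, remove duplicates, sort by vessel and timestamp, and run the script once. If that is too large, split by vessel. Download an extra month at each end of your study period, or more if your longest trips exceed that.

For monthly summaries, count each trip once, say by return date, and divide sea time between the months in which it occurred. Replace the earlier summaries, since trip durations were also affected.

Missing ports should then be confined to trips under way at the very start or end of the data. If others remain, check for an incomplete download.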